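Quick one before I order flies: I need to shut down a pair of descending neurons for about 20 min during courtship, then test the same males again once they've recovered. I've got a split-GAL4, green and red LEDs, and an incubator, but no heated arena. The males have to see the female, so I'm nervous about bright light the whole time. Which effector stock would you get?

I'd get UAS-GtACR1 and use your green LEDs. It's sensitive enough to work in fairly dim light, reverses quickly and needs no heat.

- Feed adult males 0.5 mM all-trans-retinal for three days in the dark, housed singly, and let them adjust to the arena lighting before testing.
- Try roughly 5, 10 and 20 µW/mm² of continuous green, and use the lowest that works. Keep the background white light dim, since it also activates GtACR1.
- Check that the effect lasts the full 20 minutes, because prolonged activation can shift chloride gradients.
- Run both parental controls, fed retinal, under the same light. If they track and court normally, the males can see well enough.
- Allow 30 to 60 minutes before retesting, and run half the males with the light-off trial first. Prevent copulation, since mating changes later courtship.

If green disrupts courtship, try your red LEDs, provided they're around 625 nm. Flies see red poorly, but GtACR1 needs much more of it, so watch for heating.

The bistable silencer Aion avoids continuous light, but needs blue and amber LEDs, and arena lighting may switch it. If you try it, start with 5×UAS for the trafficking-enhanced version, which needs less expression and can impair larval behaviour at 20×UAS before any activation. Adults may differ, so check baseline courtship against controls, then silencing.

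I'd also order UAS-shibire-ts as a backup if you can fit a camera and lamp inside the incubator. Test at 31 to 32 °C in prewarmed chambers and recover at about 22 °C. It leaves you free to choose the lighting, although heat itself alters courtship and electrical synapses stay active.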